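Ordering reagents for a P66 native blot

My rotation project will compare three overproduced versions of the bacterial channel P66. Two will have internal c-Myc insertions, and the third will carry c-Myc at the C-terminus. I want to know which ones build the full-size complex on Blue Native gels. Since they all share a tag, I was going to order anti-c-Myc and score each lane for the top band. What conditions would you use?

Get polyclonal P66 antiserum as well, and run the same extracts on two blots, one for each antibody. On native blots of overproduced P66, anti-c-Myc misses the C-terminally tagged protein, which antiserum shows as a smaller form. Antiserum alone won't do either, because it misses another mutant's full-size complex that anti-c-Myc reveals. I can't predict how your internal sites will behave.

After confirming membrane delivery and detergent solubility, use 1.25% digitonin and 4–16% gels, with antiserum at 1:10,000 and anti-tag at 1:500. Put equally expressed, untagged wild type and a P66-deficient strain on both gels.

Test function with those controls too. Record at least 100 channel insertions across at least three planar bilayers in 1 M KCl, looking for wild-type conductance, and add a cellular assay.

For scoring, a specific top band with either antibody means that some complex forms. An empty lane tells you nothing, though I'd first try more antibody and a longer exposure. Reserve "impaired assembly or stability" for variants showing only smaller forms with both antibodies while wild type assembles fully.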